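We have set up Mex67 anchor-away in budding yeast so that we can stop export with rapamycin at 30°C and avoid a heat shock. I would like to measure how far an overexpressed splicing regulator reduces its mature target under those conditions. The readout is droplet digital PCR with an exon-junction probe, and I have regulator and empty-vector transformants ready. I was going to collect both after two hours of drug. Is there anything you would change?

I would delete RRP6 in your anchor-away strain. Avoiding heat still leaves mRNA stranded in the nucleus, where the exosome can degrade it. If the vector control loses its mature target that way, repression is masked, and digital PCR cannot count molecules that are gone.

Carry both plasmids in strains with and without RRP6, including untreated cultures. Sample the vector controls before rapamycin and at 15, 30, 60 and 120 minutes. Harvest at the earliest time when old cytoplasmic message has mostly decayed and junction counts could still reveal a severalfold drop. Verify nuclear retention by in situ hybridisation.

Normalise spliced counts to SCR1, diluted into range, to obtain S. Report 1 − S(regulator)/S(vector) for matched strain, treatment and time, next to the pre-drug value.

Applying this to anchor-away is an inference from temperature-sensitive cells, where findings already vary among labs. Check that the deletion raises your blocked control and that the regulator brings it down. If the target stays abundant with RRP6 intact, your original strain will do.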